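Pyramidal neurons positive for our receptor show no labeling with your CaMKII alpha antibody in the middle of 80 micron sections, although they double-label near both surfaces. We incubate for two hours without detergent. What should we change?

Add detergent and lengthen the primary incubation. Labeling at both surfaces with an empty middle points to poor antibody penetration, and two hours without detergent is far too little for 80 microns. CaMKII alpha is also abundant, so the outer tissue can capture much of the antibody before it gets deeper.

For the next run, I would do the following:

1. Permeabilize and block the sections free-floating for one to two hours at room temperature in PBS with 0.3% Triton X-100 and 5% normal serum from the secondary's host species.
2. Incubate in primary for about 72 hours at 4°C with gentle rocking, keeping the Triton and adding 0.02% sodium azide. Start at your current dilution, with about 500 microliters for one or two sections.
3. Wash four times for 20 minutes each, since unbound antibody also leaves thick tissue slowly.
4. Incubate in secondary overnight at 4°C, again with Triton, and repeat the washes. The secondary has just as far to travel.
5. Collect a stack through the full thickness and plot each channel's intensity against depth. Gradual dimming away from the objective is usually optical, whereas a central dip with recovery at the far surface means penetration is still incomplete.

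Try this on a few spare sections first, including one with twice the primary concentration. If only that one fills in, antibody supply was limiting. Check the receptor signal too, because Triton can weaken labeling of some membrane proteins. If it suffers, drop to 0.1% Triton, or use 0.1% saponin in all solutions.

If the center remains blank, try a day of the primary incubation at room temperature and a Fab fragment secondary, or cut future sections at 30 to 40 microns.

For the sections already stained, score colocalization only at depths where neighboring pyramidal cells label reliably for CaMKII alpha. Counting the central cells as negative would underestimate your double labeling.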